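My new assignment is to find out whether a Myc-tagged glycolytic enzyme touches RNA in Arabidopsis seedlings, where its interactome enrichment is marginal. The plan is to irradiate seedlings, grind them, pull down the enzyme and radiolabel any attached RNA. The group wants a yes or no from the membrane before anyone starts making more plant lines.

I'm tempted to read only the position of the strongest Myc band, but that could give a false no. In fission yeast Cyp4, the main band is blank and a minor, slower one is labeled. I can't predict my enzyme from one protein's unquantified gels, but looking costs little.

First, I'll include untagged seedlings and unirradiated tagged seedlings, saving input from each. I'll probe the radioactive membrane for Myc and give every band its own verdict. A positive needs label at or slightly above it, with none in either control. For proportions I'll use unirradiated input, since the pulldown can favor one form and UV might stabilize it.

Next, I need to know whether any labeled minor form existed before grinding. Arabidopsis ECT2 gets cut in lysate, and its fragments carry most of the label, so a faster band would make me especially wary. My no-UV sample is no help there, because it gets extracted too. I'll grind tissue directly into denaturant and compare it with ordinary extract sampled over the length of a pulldown. If the band grows, protease inhibitors or moving the tag would be worth trying.

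If I can find a treatment that increases the enzyme's interactome enrichment, I'll see whether the form's input level and label both climb. That would be correlative, as the treatment might also alter the available RNA.

I won't write "inactive" beside a blank main band. Full-length ECT2 hardly labels, perhaps through poor kinase access, yet its gel region gives iCLIP reads.

So label without a Myc counterpart sends me to denaturing repurification. A labeled form that accumulates in extract is probably my own artifact, with the enzyme still a candidate. For a Myc form with UV-dependent label that is present on direct denaturation, I'll report a candidate binding subpopulation and set about identifying it.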